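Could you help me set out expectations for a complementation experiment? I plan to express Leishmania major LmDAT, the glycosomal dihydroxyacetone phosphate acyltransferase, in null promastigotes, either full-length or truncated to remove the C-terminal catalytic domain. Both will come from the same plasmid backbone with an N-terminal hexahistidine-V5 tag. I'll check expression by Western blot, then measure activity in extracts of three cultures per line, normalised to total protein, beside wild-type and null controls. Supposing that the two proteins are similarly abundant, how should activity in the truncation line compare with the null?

I start with what the truncation takes away. Without its catalytic domain, LmDAT has no acyltransferase active site, so the remaining protein should be unable to acylate dihydroxyacetone phosphate however much of it is made. It also loses its C-terminal glycosomal targeting signal, but mislocalising an already inactive protein won't change an extract assay.

I do wonder whether the hexahistidine-V5 tag could impair folding or function, giving a defect that I would wrongly blame on the deletion. To spoil the comparison, it would have to reduce the full-length enzyme's activity almost to background. That seems unlikely for a short tag at the opposite end of the sequence from both the catalytic domain and the targeting signal. The full-length construct also carries the same tag, so its ability to restore activity tests this directly.

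Could another enzyme supply enough background to hide the difference? LmDAT accounts for essentially all the measurable activity of this kind in promastigotes, so I expect very little. Any residual signal should be shared by the null and the truncation line, and there is no endogenous LmDAT for the fragment to stimulate or inhibit.

I therefore expect activity in the truncation line to be indistinguishable from the null, at or near assay background. The full-length line should show clear restoration, though it need not match wild type, since plasmid expression can differ from the native level. With that rescue and similar protein abundance, I would conclude that the deleted region is required for activity.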